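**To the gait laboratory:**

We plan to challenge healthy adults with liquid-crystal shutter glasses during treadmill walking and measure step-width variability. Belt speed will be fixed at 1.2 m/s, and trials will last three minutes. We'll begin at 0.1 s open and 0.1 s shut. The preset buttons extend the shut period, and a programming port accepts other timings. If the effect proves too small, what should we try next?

**Reply:**

Walkers often blunt a challenge by slowing down, but your fixed belt speed prevents that. Before reaching for the next preset, notice that it makes interruptions longer and also rarer. Where each interruption carries its own cost, such a trade can leave the total disturbance unchanged or even smaller.

Going to 0.4 s shut would raise occlusion from 50% to 80% and cut the rate from 5 to 2 Hz. If variability stayed flat, you might wrongly decide that your walkers hardly need vision.

Presets like these aren't a graded dose in firm-surface single-leg stance. Healthy sway plateaus by about 50% occlusion, and in chronic ankle instability the faster setting may be worse, for reasons still unsettled. For walking this is only a suspicion, so check it through the programming port. Cross 50% and 80% occlusion with 5 and 2 Hz, using open/shut times of 0.1/0.1, 0.04/0.16, 0.25/0.25 and 0.1/0.4 s. Add a fully open trial and counterbalance the order. That pilot should show whether darkness, rate or their combination matters, and you can adopt whichever timing actually raises variability most.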